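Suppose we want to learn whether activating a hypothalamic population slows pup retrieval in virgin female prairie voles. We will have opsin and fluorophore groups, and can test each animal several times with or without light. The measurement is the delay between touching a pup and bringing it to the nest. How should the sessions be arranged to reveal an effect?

Write the observable delay as D = S(1 − p), where S is the delay stimulation would cause without a baseline and p is the protection a baseline confers. In virgin mice receiving perifornical urocortin-3 cell-body activation, one unstimulated encounter makes p large. Assume, pending a check, that voles behave similarly. Then D shrinks even when S is substantial.

Omitting the baseline sets p to zero. The best bet is therefore to keep voles pup-naive and stimulate at first contact, trying ON, OFF, ON against identically tested controls and looking mainly at the second ON session.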